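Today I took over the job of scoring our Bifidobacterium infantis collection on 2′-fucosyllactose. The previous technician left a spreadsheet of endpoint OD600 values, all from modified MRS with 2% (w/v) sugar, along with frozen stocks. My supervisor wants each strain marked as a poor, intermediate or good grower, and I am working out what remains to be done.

Endpoint density can go down as sugar goes up, so these values might be little more than half of what some strains can reach. How widely that happens is unknown, which means I have to measure it.

Before marking anything poor or intermediate, I will regrow it at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, in triplicate for about 72 hours with matched medium and inoculum. Too little sugar also lowers yield, so I need the whole range. Each score will rest on the blank-corrected peak, reproduced separately and listed with its concentration.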